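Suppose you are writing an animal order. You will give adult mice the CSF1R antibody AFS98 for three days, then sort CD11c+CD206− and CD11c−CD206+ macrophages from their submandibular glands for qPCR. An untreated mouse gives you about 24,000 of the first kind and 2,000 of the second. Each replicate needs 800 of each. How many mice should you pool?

Most people would apply one depletion factor to everything. But although both subsets need CSF1R to develop, brief blockade can hit them unequally. CD11c+ cells fall sharply, while CD206+ cells are relatively spared in some labs and heavily lost in others, for untested reasons. So provisionally assume that only 5% of each remain. Divide the cells needed, times a safety factor, by each treated yield, and take the larger answer: 800 × 1.5 ÷ 100 gives twelve mice. Before ordering, pilot your regimen against isotype and count both subsets per gland, because either could prove limiting.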